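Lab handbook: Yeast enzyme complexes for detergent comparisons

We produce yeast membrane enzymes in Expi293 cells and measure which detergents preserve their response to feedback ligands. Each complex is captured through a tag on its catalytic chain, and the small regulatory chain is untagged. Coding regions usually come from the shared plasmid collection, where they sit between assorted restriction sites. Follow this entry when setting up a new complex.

1. Mark early in-frame methionines in the regulator and allow 0.11 kDa per residue skipped. This tells you what size difference to look for.
2. Always leave the donor's upstream bases behind. Use another site or a forward primer with only a clamp, cloning site, Kozak element and coding start. Remnants may make a shortened chain dominant, and it can assemble normally while ignoring ligand. You would then wrongly blame the detergent.
3. Keep residue two and add no N-terminal tag, because either change can impair regulation.
4. Clone a reference starting at the internal methionine. Sequence both constructs from promoter through downstream junction, since a correct coding region says nothing about its leader.
5. Run both purified complexes on a gel resolving 1–2 kDa. Require one band above the reference, because even a strong band can be truncated. Check doublets or matching bands by mass spectrometry.
6. Compare specific activity and ligand titrations for both complexes and enzyme alone. If all agree, investigate the construct before ranking detergents.

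Support for the mechanism is limited and many leaders are harmless, so let steps 5 and 6 decide.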